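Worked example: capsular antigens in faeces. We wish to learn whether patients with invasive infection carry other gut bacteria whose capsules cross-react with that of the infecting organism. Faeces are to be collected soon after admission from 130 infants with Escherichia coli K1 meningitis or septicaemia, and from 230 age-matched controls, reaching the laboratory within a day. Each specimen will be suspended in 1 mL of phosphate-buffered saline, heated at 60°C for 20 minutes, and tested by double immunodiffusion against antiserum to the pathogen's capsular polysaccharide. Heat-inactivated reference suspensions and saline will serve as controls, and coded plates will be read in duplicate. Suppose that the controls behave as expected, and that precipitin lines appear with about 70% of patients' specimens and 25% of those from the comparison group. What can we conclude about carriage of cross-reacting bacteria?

Immunodiffusion detects soluble polysaccharide that the antiserum recognises, whichever organism made it. In a faecal suspension, antigen from every resident bacterium is mixed together. The gut is also the usual reservoir from which E. coli K1 invades, so most infected infants will be shedding the infecting strain itself, and its capsule will give a precipitin line. Many healthy infants carry E. coli K1 too, which could readily account for the 25% among controls. The reference suspensions and duplicate readings show that the assay works, but cannot identify the source of the antigen.

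We can therefore conclude only that K1 or K1-like antigen is detected more often in patients' faeces. The difference of 70% against 25% is what we would expect even if no other cross-reacting bacteria were present, so it does not establish their carriage.

To answer the original question, we must culture unheated specimens, screen individual colonies with the antiserum, and identify those that react. We can then compare how often the two groups carry reactive organisms other than E. coli K1.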